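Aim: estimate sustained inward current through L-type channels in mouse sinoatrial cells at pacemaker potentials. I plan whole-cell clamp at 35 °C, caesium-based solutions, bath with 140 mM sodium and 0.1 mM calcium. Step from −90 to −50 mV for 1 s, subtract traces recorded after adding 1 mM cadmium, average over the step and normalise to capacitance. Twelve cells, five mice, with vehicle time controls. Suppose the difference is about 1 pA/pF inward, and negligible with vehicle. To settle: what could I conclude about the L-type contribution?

Let's write down what the subtraction contains: everything that 1 mM cadmium changes. For that to equal L-type current, all other currents must be the same in both traces. Vehicle controls show stability over time, but say nothing about selectivity.

Sodium current is our first problem. We have 140 mM sodium, no tetrodotoxin, and a step from −90 to −50 mV that can recruit it. Cardiac sodium channels are substantially blocked by millimolar cadmium, so both transient and late components enter our difference. As a rough illustration, 50 pA/pF lasting 4 ms contributes 0.2 pA/pF to a one-second average, and any persistent component adds directly.

Cadmium at this dose also blocks T-type channels and inhibits sodium–calcium exchange. Low external calcium limits T-type current, and exchange depends on pipette calcium buffering, but we cannot assume that either cancels. Our whole signal is only about 30 pA in a typical 30 pF cell, so a few small contributions could make up much of it.

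We can therefore conclude that there is about 1 pA/pF of cadmium-sensitive inward current averaged over the step. L-type channels may well contribute, but this figure probably overestimates their sustained current, and their share is undetermined. To measure it, we should subtract traces after about 1 µM nifedipine or isradipine, confirm that block is saturating, and include roughly 10–30 µM tetrodotoxin throughout. We should also buffer pipette calcium and measure late in the step. Adding cadmium afterwards would show how much extra it removes.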